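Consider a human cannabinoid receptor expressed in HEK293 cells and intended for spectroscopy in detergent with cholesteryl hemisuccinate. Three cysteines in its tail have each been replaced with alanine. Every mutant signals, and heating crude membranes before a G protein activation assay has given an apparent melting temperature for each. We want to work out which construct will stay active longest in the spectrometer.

These melting temperatures include the bilayer's support, which purification removes. Assuming simple decay, background-subtracted activity follows A(t)/A(0) = exp(−kt). A mutation multiplies k by m in membranes and by d in detergent. Nothing requires m = d: losing palmitate can leave m near one while d is large, and another substitution can do the opposite. Therefore m neither ranks purified constructs nor locates palmitate. How often rankings reverse is unknown, so purify wild type and all three mutants into the final detergent, heat identically, and rank by A(t)/A(0). Map palmitate separately by tandem mass spectrometry without reduction.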